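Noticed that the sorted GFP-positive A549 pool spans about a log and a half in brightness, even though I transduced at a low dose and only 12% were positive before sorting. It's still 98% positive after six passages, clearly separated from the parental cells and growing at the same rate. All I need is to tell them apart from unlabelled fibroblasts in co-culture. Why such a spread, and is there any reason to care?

That spread is normal, and for your purpose there is no reason to care. At 12% positive, roughly 94% of the transduced cells should carry a single copy, but each founder has it in a different place in the genome. The surrounding chromatin affects how strongly it is expressed, and differences in cell size and cell cycle stage add more variation. A log and a half is unremarkable for a polyclonal pool.

What matters is that the dimmest cells are distinguishable from unlabelled ones, and yours are well separated, stable and growing normally. I wouldn't re-sort or clone them, since narrowing the pool gains you little and could select unrepresentative cells.

When you set up the first co-culture, include each cell type alone and use the fibroblasts to set your GFP threshold, because they can be more autofluorescent than parental A549. For flow, gate on single cells so that an A549 stuck to a fibroblast isn't counted as one green event. For imaging, choose an exposure that picks up the dim end of the pool. The roughly 2% of A549 cells that are negative will be scored as fibroblasts, which only matters if fibroblasts become a small minority or you sort them for molecular analysis.

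Freeze a few vials at this passage and go ahead with the experiment.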